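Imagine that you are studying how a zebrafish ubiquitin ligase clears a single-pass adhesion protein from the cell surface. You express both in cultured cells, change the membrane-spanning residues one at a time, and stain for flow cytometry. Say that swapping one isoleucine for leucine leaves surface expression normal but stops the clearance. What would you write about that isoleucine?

So far, write only that this substitution impairs downregulation. It is possible for one conservative change to block a ligase that copes perfectly well with a featureless helix, so find out whether yours behaves that way. Turn the entire membrane segment into valines, preserving its length and flanks. Measure this construct, wild type and your mutant with and without ligase. Provided the replacement reaches the surface, it tests every position that wasn't already valine. If the ligase still clears it, conclude that your isoleucine is dispensable, however striking the point mutant looks.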